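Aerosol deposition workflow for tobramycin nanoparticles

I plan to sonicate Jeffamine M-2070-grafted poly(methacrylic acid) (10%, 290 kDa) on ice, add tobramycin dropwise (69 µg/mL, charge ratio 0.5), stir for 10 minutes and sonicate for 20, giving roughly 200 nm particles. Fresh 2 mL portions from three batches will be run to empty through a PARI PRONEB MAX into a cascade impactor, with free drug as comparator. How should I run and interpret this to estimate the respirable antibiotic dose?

Measure the tobramycin mass on each impactor stage and take the mass in droplets below 5 µm as the respirable dose. Each 2 mL fill contains 138 µg, so if, for illustration, half is emitted and 60% of that is below 5 µm, the dose is about 41 µg. Expect a broadly similar result for free drug.

Deposition follows the aerodynamic size of the droplets, which are a few micrometres across and carry the 200 nm particles as passengers. Jet nebulization might break up or aggregate some complexes, but to alter this dose it would have to change droplet formation or strand appreciable drug in the cup. That is unlikely for dilute, polyether-stabilized particles already prepared by prolonged sonication, and your drug recovery would reveal such losses. Whether the particles arrive intact is a separate measurement from how much antibiotic arrives.

With a Next Generation Impactor, run at 15 L/min and chill it to about 5°C to limit evaporation. Use the same endpoint for every run, then rinse the cup, throat, stages and final filter separately. Release bound drug with salt and quantify it by LC-MS or a derivatization assay, using polymer-containing standards, since tobramycin absorbs UV poorly.

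Aim for 85–115% total recovery, including the liquid left in the cup. Report emitted dose, fine particle dose and fraction, mass median aerodynamic diameter and geometric standard deviation across the three batches. Continuous sampling omits exhalation losses, so a patient would inhale less.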